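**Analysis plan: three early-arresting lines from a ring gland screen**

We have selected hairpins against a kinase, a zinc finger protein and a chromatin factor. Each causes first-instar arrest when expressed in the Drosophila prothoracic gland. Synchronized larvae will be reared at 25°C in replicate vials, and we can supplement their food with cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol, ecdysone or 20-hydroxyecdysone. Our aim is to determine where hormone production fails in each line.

**Primary endpoint.** We will record the furthest instar reached by day 5 and compare each precursor's third-instar (L3) fraction with that on ecdysone. Reaching L2 more often than on vehicle will not be used to locate a defect. Knockdown glands retain some activity, so early precursors can push most larvae through one molt even when many enzymes are low. An L2 endpoint would steer us wrongly toward cholesterol supply.

**Groups.** Each line and its control will receive every compound separately, as well as vehicle. An npc1a knockdown will represent a true supply defect, with cholesterol initially at 40 µg per ml of food. We will report L1, L2 and L3 percentages and body size, and follow cholesterol vials until emergence or arrest.

**Calculation.** Relative rescue will be R = (P − V)/(E − V), where P, V and E are the L3 fractions on precursor, vehicle and ecdysone. If E is low, interpretation will wait until we know why. No threshold for R has been validated, so differences will be judged against variation among vials.

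**Decision rules.**

- R near one on cholesterol, followed by essentially normal development, will point to uptake or trafficking.
- A switch from low R to about one between neighboring compounds will identify the last limiting step, without excluding earlier defects.
- R increasing by degrees along the pathway will suggest a broad reduction, such as loss of a shared regulator.
- If the late intermediates prove unusable and only hormone rescues fully, we will report the location as unresolved.

**Confirmation.** These rules derive from few knockdowns, and compounds may differ in effective dose, uptake and stability. Any gradient will remain provisional until nvd, spok, sro, phm, dib and sad transcripts agree. We will measure them in dissected L3 ring glands, postponing RNAi to L2 with temperature-sensitive Gal80, because whole-body values also reflect gland size. Neither increased npc1a expression nor a cholesterol-induced rise in ecdysteroids will count as proof of faulty transport.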